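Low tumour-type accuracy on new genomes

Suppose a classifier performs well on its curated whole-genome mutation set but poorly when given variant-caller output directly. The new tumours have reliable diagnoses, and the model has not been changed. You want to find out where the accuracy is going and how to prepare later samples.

Look for one dominant artefact before assuming widespread noise. Removing one can close about four-fifths of the gap to filtered accuracy, a figure established for a single attention network and pipeline.

Find the substitution and context most inflated relative to training. Score the same tumours with all calls, with passing calls only, and with all calls except that class's failures. If this last version recovers most of the gap, always exclude those calls. If it doesn't, try other classes. Whatever you find, apply every quality filter for real predictions.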